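# Staining for PAX7 when mutant muscle looks empty

When you immunostain mutant tissue, good signal in littermates usually persuades you that a blank mutant section lacks the cells. That reading can be wrong. In Six1/2/4/5 quadruple knockout mouse fetuses at E14.5, PAX7+ cells escape the citrate retrieval and Triton protocol that works in controls, and cold acetone reveals them. The evidence for this is anecdotal, but the precaution takes only 20 minutes, so make it your default for this genotype.

One possible reason is less PAX7 per cell. SIX proteins bind Pax7 enhancer sequences in vitro, and a constitutively active SIX1 drives Pax7 enhancer reporters. However, the problem arises in mutants fixed with their skin on, which could also alter antigen preservation or access. The following steps cover both explanations.

1. **Match the preparation.** Dissect mutants and littermates identically, including skin removal. Fix both in 4% paraformaldehyde at room temperature, for 15 minutes at E14.5 or 30 minutes at E18.5.
2. **Use cold acetone.** Treat 10–12 µm cryosections with acetone at −20°C for 10 minutes, then air-dry for 10 minutes. Block in 0.5% Triton with 5% horse serum.
3. **Check that it works.** On adjacent sections, compare citrate (pH 6, 95°C for 15 minutes, then 20 minutes of cooling), acetone, and both together. Include no-primary controls. Acetone is helping if it reveals nuclear signal in mutants that is missing from both the citrate-only and no-primary sections.
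4. **Verify a zero.** Dim cells can escape any stain, so if none appear, check an independent progenitor marker. Pax7 RNA may fall along with the protein, and lineage reporters also label differentiated descendants, so neither settles the question alone.

Cells can be both hard to stain and truly depleted. PAX7+ cells in quadruple knockout back muscle differentiate prematurely and, even with acetone, are drastically reduced at E14.5 and undetectable by E18.5. Run your protocol comparison at E14.5, when there are cells to find.

The staining problem applies to PAX7 in briefly fixed quadruple knockout cryosections. Whether it extends to skinned quadruple knockouts, other antigens or mutants of other Pax7 regulators isn't established. The usual citrate protocol remains right for detecting PAX7 in normal fetuses, in Six2/5, Six1/4/5 and Six1/2/4 knockouts, and in other mutants in which acetone reveals nothing extra.

Let the comparison decide. If citrate performs as well once preparation is matched, keep citrate. If acetone, alone or with citrate, reveals additional cells, use that treatment for both genotypes before counting. If no treatment reveals cells, claim absence only when an independent readout agrees.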